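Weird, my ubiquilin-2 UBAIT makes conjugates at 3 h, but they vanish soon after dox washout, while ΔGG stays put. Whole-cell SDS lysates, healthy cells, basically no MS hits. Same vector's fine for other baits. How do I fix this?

Your conjugates are most likely being degraded, so check whether your vector's ubiquitin still has lysine 48, which can seed degradative chains. Other baits may tolerate that, but ubiquilin-2 is a proteasome shuttle, so trapped partners also become attached to a proteasome-binding UBL domain. ΔGG can't conjugate, so it survives.

1. If residue 48 is lysine, rebuild with K48R ubiquitin now. Do the same for ΔGG and any baits you'll compare, so ubiquitin differences don't look like specificity. Confirm that conjugates still form and now persist.
2. Meanwhile, identify the route, since it isn't certain. Induce for 3 h, wash out, and blot at 0, 1, 2 and 4 h with DMSO, 10 µM MG132 or 100 nM bafilomycin A1. MG132 rescue points to the proteasome, and bafilomycin rescue to autophagy, which ubiquilin-2 also feeds.
3. For the next MS run, use K48R and skip the washout. If conjugates remain unstable, harvest at 3 to 4 h, with the effective inhibitor present for the last 2 h, and treat ΔGG identically.
4. If they still vanish with K48R, try lysine-free ubiquitin, then mutate the UBL's hydrophobic patch or delete the domain. You'll lose UBL-dependent partners, so compare with inhibitor-treated full-length bait.
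5. If neither inhibitor helps and free bait rises as conjugates fall, suspect deubiquitinases. Try ubiquitin L73P, which resists cleavage but may conjugate less efficiently.

Lyse hot in SDS for the pulldown too, then dilute to suit your resin, since ubiquilin-2 can pellet in mild buffers. Check the eluate for conjugates before submitting it.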